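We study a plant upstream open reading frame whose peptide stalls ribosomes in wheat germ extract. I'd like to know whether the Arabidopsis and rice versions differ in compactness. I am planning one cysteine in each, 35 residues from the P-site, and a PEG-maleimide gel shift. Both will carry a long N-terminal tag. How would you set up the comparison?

First find out how strongly each version labels when fully exposed. With bacterial SecM in extract, that plateau varies by construct, enough for an extended chain to label less than a compact one. Whether your plant peptides behave similarly needs checking.

Put single cysteines at 45 and 40, going further out until labelling flattens. Run them together in triplicate with a cysteine-free control. If either peptide fails to stall, truncate all messages at the arrest site without a stop codon. Incubate isolated complexes in 1 mM of 5 kDa PEG-maleimide for two hours on ice, quench for ten minutes in 100 mM DTT, and measure the fraction shifted. Recalibrate the exit position using compact and extended references.

If all signals are near background, repair the assay. If plateaus are equal and well above background, compare raw labelling near the exit. If they are unequal, I suggest adding 35, 30, 25 and 20, adjusted to your calibration. Find each peptide's abrupt, persistent fall below its own plateau, and take the one falling further from the P-site as more compact.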